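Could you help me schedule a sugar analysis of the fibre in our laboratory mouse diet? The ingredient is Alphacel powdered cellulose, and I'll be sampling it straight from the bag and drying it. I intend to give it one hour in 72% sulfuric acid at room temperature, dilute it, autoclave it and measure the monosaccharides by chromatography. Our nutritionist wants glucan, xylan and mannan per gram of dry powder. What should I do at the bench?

Your one-hour schedule is right for this powder. Extra preparation comes into play when a cellulose stays partly undissolved after that swell and gives too little glucan, as at least one batch of the microcrystalline grade Emcocel HD90 does. Such material calls for ball-milling with a four-hour swell. You have Alphacel, however, and an hour is known to be enough for it.

Put about 5 mg of dried powder into each of three tubes. Add 50 µL of 72% sulfuric acid, make sure all the powder is wet, and mix now and then during the hour at room temperature. Dilute carefully with 1.45 mL of water and autoclave for one hour at 121 °C. Spin the tubes, glance at the bottoms as usual, and analyse the liquid.

Multiply glucose and mannose masses by 0.90 and xylose mass by 0.88, then divide each by the weighed dry mass. The total should be close to one gram per gram, with replicates scattering by several per cent. Go ahead without milling or extending the swell.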